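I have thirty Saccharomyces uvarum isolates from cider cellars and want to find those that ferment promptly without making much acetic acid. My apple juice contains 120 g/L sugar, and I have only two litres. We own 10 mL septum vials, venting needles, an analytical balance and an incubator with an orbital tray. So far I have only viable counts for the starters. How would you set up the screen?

Most people would save juice by using 3 mL per vial and turn on the tray to keep the cultures uniform. Start instead with 5 mL and no movement.

For wine yeast in vented vials of this size, that is the most reproducible setup tested. Shaking increases differences between replicates, probably because oxygen gets in. At 5 mL it generally brings acetic acid down, but at 3 mL both acetic acid and acetaldehyde rise far past what wine contains. You could reject good isolates without any warning, since mean CO2 curves can still agree with those of larger shaken cultures.

The evidence comes from S. cerevisiae in grape must, and other labs' findings are mixed, so confirm it for cider.

1. Sterile-filter the juice and choose four isolates. For each, prepare six still and six shaken 5 mL vials at 2 × 10⁶ viable cells/mL.
2. Close them tightly, insert 26G needles and incubate at 24 °C.
3. Take weights two or three times daily, convert losses to g/L, and fit a loess curve with span 0.45.
4. Your theoretical CO2 is 0.482 × 120, or about 58 g/L. Find the times to 35%, 50% and 80% of this, subtracting the lag, which is the time to reach 2 g/L.
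5. Assay end products once sugar is under 1.5 g/L. If all isolates greatly exceed both 0.6 g/L acetic acid and 80 mg/L acetaldehyde, the rough upper values for wine, suspect aeration.
6. Work out each trait's coefficient of variation (100 × standard deviation / mean) per isolate, then average over isolates. Sum the kinetic and metabolite averages separately. Aim for less than about 3% on total CO2 loss.
7. Screen all thirty under the condition with the lowest sums.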